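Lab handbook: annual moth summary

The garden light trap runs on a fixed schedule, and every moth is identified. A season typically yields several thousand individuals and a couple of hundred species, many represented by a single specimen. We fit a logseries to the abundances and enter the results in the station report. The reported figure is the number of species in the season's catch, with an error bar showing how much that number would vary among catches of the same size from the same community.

1. Confirm what is being reported, because this decides the variance. Fisher's formula understates uncertainty when attached to a total extrapolated from a small part of a region. Our figure is the count in the catch itself, with no unseen species added, so the classical formula applies.

2. Tally the species, s, and individuals, n, and test the logseries fit by chi-squared. The variance depends on that model. Expect about two singletons for each doubleton.

3. Solve s = α ln(1 + n/α) numerically, since the diversity parameter α sets the size of the error bar.

4. Check that n is much larger than α, then take the standard error as approximately √(α ln 2). Fisher's variance approaches α ln 2 in large catches. For α = 40, the standard error is about 5 species.

5. Report s ± 1.96 standard errors, with n alongside, because larger catches contain more species. Label the error as belonging to the species count, as α has a separate variance of its own.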